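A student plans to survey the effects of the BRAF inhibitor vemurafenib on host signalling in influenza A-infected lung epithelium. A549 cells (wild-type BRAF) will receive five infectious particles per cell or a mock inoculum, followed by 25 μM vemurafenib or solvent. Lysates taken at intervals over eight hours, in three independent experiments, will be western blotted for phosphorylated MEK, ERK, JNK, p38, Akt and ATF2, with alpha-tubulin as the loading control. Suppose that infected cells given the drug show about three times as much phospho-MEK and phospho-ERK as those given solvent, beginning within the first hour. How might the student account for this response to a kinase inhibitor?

Let's draw Ras feeding into a Raf dimer, followed by MEK and ERK. Vemurafenib works well against BRAF V600E, which can signal as a monomer. Our A549 cells instead have wild-type BRAF and an activating KRAS mutation. Here, drug binding promotes Raf dimerisation, and the occupied partner can activate the unoccupied one, often CRAF. Binding to that second site is weaker, so signalling can persist even at high doses.

We should ask whether the drug is merely changing the stimulus, since infection itself activates this pathway. If it reduced replication, we would expect less phosphorylation, the opposite of our result. To explain the increase, it would have to boost viral stimulation substantially within the first hour, before much viral protein has been made. That is unlikely, although reduced replication could matter when interpreting any later fall in phospho-JNK or phospho-p38.

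Could we simply have more MEK and ERK protein, given that tubulin only checks loading? Both are abundant, stable proteins, and tripling them within an hour is implausible. Their joint rise in phosphorylation points to an input at or above Raf.

The student can therefore account for the result as paradoxical Raf activation, the expected response to vemurafenib in cells with wild-type BRAF and active Ras. The drug is engaging its target, but increasing the output of Raf dimers. We would expect the drug-treated mock lanes to show a rise too, confirming that the effect does not require virus.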